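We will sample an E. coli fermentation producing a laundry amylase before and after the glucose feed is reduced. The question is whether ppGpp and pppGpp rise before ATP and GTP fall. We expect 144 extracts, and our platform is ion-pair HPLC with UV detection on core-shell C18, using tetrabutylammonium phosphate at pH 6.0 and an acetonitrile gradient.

Each extract will be divided between two runs. Ion-pair UV typically misses basal ppGpp, resolves induced ppGpp poorly and does not detect pppGpp, so it cannot time their rise.

Both signals will be measured on a strong anion-exchange column (5 µm, 4.6 × 150 mm), eluted isocratically with 0.36 M NH4H2PO4 at pH 3.4 and 2.5% acetonitrile, at 1.5 mL/min and 26 °C, with detection at 252 nm. We will harvest about 5 OD600 units and report basal pppGpp as undetectable. Because retention shortens with age, we will spike lysate with standards every 10–20 runs.

On one C18 packing at least, ppGpp splits after 30–50 runs, far short of a reported life of about 250. Washing with 50 mM EDTA at pH 8.0 restores it. After confirming pH tolerance, we will wash at a provisional interval of 20 injections, between mostly aqueous rinses. Freshly thawed ppGpp will be checked every tenth injection. The column will stay in service unless washing fails and ATP and GTP also deteriorate.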